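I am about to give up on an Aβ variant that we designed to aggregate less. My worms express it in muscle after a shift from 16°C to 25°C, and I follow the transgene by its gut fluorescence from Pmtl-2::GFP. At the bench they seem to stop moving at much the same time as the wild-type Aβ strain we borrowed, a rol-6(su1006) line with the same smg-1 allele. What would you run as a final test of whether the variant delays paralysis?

Keep the variant for now, because your borrowed control may be hiding a benefit. For a given Aβ construct, rolling animals succumb later than those marked with gut GFP. A GFP variant that keeps pace with a Roller may therefore be protected.

Get a Pmtl-2::GFP line expressing wild-type Aβ with your smg-1 allele, and assay the two fluorescent lines together. Check them every two hours from 12 hours after the shift. Subtract the control's half-paralysis time from the variant's. A positive difference across three or more independent assays supports a real delay.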